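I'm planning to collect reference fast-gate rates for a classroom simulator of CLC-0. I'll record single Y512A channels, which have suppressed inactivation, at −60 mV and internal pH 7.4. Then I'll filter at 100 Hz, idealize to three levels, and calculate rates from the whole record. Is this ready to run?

Using the whole record assumes that "suppressed" means "gone". Mutations often leave some function behind, and its effects then get the wrong explanation. A supposed null of the fly receptor Draper still makes some protein, and its nearly normal neuron pruning misleadingly suggests a backup receptor.

In your case, leftover slow-gate closures would count as fast-gate closed time, so your simulated pores would open too slowly.

Y512A really does inactivate about once a second under your conditions, with some closures under 200 ms that hide among the fast ones. Either switch to the much cleaner C212S or add a step. Fit the fast zero-current time constant, and drop every zero-current event over five times that, around 50 ms. Take out its duration and both flanking transitions before computing rates.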